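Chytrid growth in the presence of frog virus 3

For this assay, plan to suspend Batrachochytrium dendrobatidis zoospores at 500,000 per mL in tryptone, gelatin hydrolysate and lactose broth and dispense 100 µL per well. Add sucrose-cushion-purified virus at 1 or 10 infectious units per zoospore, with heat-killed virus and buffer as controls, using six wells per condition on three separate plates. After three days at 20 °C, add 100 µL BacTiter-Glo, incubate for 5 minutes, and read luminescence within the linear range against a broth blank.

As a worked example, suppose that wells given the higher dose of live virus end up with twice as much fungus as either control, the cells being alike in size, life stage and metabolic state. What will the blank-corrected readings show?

The luminescence depends on the amount of fungus, its ATP content and the fraction of that ATP extracted. Each well starts with 50,000 zoospores, many of which will have become walled thalli or sporangia after three days. At a very rough 1 to 100 femtomoles of ATP per hundred zoospore equivalents, and allowing for growth, the wells should contain picomoles or more, comfortably above the detection limit. Reagent saturation is excluded by reading within the linear range.

One concern is that live virus could change ATP consumption and so alter the signal per cell. To erase a twofold difference in fungus, it would have to halve the standing ATP pool of each cell. That pool turns over in seconds to minutes and is regulated, so a change in consumption need not change its size much. More decisively, the cells here are stated to be alike in size, stage and metabolic state, which leaves no basis for such a difference. The virus itself contributes almost nothing: 500,000 infectious units, even with a hundredfold excess of particles, occupy roughly 0.0002 µL and have no energy metabolism. Any ATPase activity they carry would be far too slight to consume much of the released ATP in five minutes, particularly in a reagent containing ATPase inhibitors.

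Extraction is the other concern, because walled sporangia may release ATP more slowly than naked zoospores. This could distort a comparison between different life stages, but matching cells should release the same fraction, which cancels in the ratio. The detergent in 100 µL of reagent should be in ample excess over either amount of fungus.

The higher-dose live-virus wells should therefore give about twice the blank-corrected luminescence of either the heat-killed or the buffer control, with the two controls reading about the same. Under the stated conditions, that ratio faithfully reflects the doubled amount of fungus.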